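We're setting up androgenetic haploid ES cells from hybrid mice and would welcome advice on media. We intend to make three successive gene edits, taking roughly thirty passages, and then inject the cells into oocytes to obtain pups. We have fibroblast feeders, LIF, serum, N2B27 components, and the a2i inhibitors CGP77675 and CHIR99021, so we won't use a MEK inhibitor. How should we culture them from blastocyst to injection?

Most people would first fear imprint loss from MEK inhibition, but your inhibitor pair already avoids that drug.

The less obvious issue is that you're asking for two things, a successful start and a long, faithful expansion. Whatever helps cells through the first may be unsuitable for the second, and slow damage to an inherited state escapes early checks.

In this system serum gets the outgrowth established, yet lines kept in it with a2i progressively lose H19 and IG-DMR methylation. Serum is probably responsible, although the alternative medium differs in other ways too. By your third edit you could be getting few pups and blaming the mutations.

Hold the inhibitors constant and withdraw the serum early. Plate zona-free blastocysts on feeders in DMEM with 15% fetal bovine serum, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. Don't skip this stage, or the outgrowths will fail to passage. After one or two passages, move for good to serum-free N2B27, retaining the feeders, inhibitors and LIF. After editing, bisulfite-sequence each clone and inject those highly methylated at both regions.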